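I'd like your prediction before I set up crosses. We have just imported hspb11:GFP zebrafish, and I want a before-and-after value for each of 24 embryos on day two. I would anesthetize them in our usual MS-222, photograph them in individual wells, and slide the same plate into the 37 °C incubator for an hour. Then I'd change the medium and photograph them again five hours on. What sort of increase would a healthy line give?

On that schedule, even a healthy line will give no detectable heat-induced increase. MS-222 is tricaine, and the dose left over from your first photograph would stay in the wells throughout heating. At the routine 643 μM, that single hour of exposure is enough to abolish the response. The probable reason is that gentle heating works by making muscle more active, and anesthetized embryos lie still.

The simplest repair is to drop the first photograph and take your baseline from siblings. At 48 hours post-fertilization, fill two plates with embryos in anesthetic-free medium. Put one at 37 °C for an hour while the other stays at rearing temperature. Keep both in the normal incubator for the next 4–5 hours. Then add MS-222 to each plate just before imaging, with the same dose, delay and camera settings.

You give up the paired values, but a working line will show a clear difference between plates. Set up enough crosses for both plates, and heat the embryos awake.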